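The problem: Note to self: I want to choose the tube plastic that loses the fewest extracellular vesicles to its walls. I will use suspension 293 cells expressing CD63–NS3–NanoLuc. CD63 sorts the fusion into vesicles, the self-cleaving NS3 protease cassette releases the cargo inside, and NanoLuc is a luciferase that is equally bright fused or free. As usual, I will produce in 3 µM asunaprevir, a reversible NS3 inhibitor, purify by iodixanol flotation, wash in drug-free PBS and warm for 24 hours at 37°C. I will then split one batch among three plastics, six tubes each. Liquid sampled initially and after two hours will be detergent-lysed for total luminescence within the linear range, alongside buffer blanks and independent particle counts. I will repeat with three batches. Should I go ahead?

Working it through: Let's start with the drug, since washing may not remove it as thoroughly as we imagine. A 100 nm vesicle holds about half an attolitre, so 3 µM is only about one free molecule inside. But asunaprevir is lipophilic, and more could sit in the membrane or keep rebinding the concentrated protease. Cleavage might therefore be incomplete even after 24 hours. Would that change our answer? NanoLuc is equally bright fused or free, and we lyse everything before reading, so a vesicle gives the same signal either way. All three plastics also receive the same batch. That worry goes.

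Could we end up measuring free luciferase sticking to the walls? Cleavage releases it into the lumen, and a protein of about 19 kDa should not cross an intact membrane. Flotation removes most of the soluble protein beforehand. Some vesicles might rupture during warming, which is a real risk, but the independent particle counts would expose a luminescence ranking that did not follow vesicle loss. Enzyme decay should be small over two hours, and the counts would catch plastic-specific inactivation too.

Then there's whether the walls can take enough for us to see. A millilitre wets roughly five square centimetres, with room for a few tens of billions of vesicles. A very concentrated sample could saturate that, but the fractional loss would then really be small at that concentration. Diffusion at around four square micrometres per second reaches about 0.2 mm in two hours, so a sticky wall could remove something like a tenth without mixing, and more with handling. With pipetting scatter of a few percent, initial readings and six tubes per plastic, we should resolve differences that matter.

The warming vessel might remove the stickiest vesicles first, but that happens before the split and is part of the usual preparation, so we are testing the material we actually handle. Three batches will show whether the order holds.

I'm fairly confident this will pick the right plastic, so yes, let's run it as planned.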